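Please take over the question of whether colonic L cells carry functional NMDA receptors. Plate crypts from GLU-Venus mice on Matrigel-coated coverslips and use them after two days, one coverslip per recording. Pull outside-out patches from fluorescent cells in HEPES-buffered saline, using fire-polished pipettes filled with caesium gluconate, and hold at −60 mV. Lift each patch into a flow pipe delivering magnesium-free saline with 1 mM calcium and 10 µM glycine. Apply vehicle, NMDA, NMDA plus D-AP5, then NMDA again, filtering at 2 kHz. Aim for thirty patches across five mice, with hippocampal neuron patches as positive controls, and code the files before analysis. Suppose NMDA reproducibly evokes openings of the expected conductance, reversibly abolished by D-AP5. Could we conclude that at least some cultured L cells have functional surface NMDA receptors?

By the time it is recorded, an L cell has been separated from its nerves and blood supply and has spent two days on Matrigel. Its receptor expression could have changed, which would matter for a claim about the intact colon, but your conclusion concerns cultured cells. Those two days also allow recovery from isolation. Venus fluorescence identifies proglucagon-expressing cells, and pulling the patch directly from one makes a contribution from stray neurons very unlikely. Using each coverslip once avoids carrying drug exposure into the next recording.

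After excision, the receptor loses its cytoplasmic partners and may run down. That would tend to hide activity, and the final NMDA application distinguishes antagonism from rundown or a dying patch. Excision might alter gating, but it is an implausible source of new receptors with the right pharmacology. In the flow pipe, the outer face sees glycine to occupy the co-agonist site and no added magnesium to block the pore at −60 mV. Calcium at 1 mM permits readily measurable currents, and internal caesium suppresses potassium channels.

Could something else produce the openings? Flow could activate mechanosensitive channels, and glycine could activate other receptors, but both are present during the vehicle application. Neither explains NMDA dependence with reversible block by D-AP5. Indirect signalling from neighbouring cells is also remote once the patch is lifted into flowing solution. A channel of roughly 50 pS would pass about 3 pA, which should be resolvable at 2 kHz, although the briefest openings will be missed. Patches sample little membrane, so blank ones would say little about prevalence, but that does not weaken reproducible positives.

Yes, that result would support the conclusion that at least some cultured L cells have functional surface NMDA receptors, and I would go ahead as planned. I am confident that the risk of a false positive is low, given the agreement of agonist response, conductance and reversible antagonism in membrane taken from an identified cell.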